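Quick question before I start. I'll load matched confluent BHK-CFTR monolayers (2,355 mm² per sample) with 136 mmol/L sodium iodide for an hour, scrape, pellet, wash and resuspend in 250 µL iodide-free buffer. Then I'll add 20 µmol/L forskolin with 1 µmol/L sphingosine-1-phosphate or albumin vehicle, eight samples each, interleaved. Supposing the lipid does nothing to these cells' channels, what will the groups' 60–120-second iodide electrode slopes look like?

The slopes depend on how much iodide your intact cells still hold when forskolin arrives. Scraping will rupture some cells and washing will lose others, so loads will vary between tubes. However, you add the lipid afterwards to matched, interleaved samples, so that damage has no reason to favour either group. With handling scatter of roughly 15–20%, eight samples each would typically leave the means within about 10% of each other. Mimicking a substantial lipid effect would take a consistent handling bias, which your design guards against.

The signal should also be large enough. Your 23.55 cm² holds a few million cells, with roughly 5–10 µL of internal water. If they retain tens of millimolar iodide, full release into 250 µL would give several hundred micromolar or more. That is well above the electrode's micromolar limit, even after substantial washing losses.

You should therefore see clear forskolin-driven iodide release in both groups, with overlapping 60–120-second slopes and an S1P-to-vehicle ratio near 1. The raw voltage will normally fall as iodide rises, so convert it to concentration before fitting. Any flattening as the cells empty should affect both groups alike.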